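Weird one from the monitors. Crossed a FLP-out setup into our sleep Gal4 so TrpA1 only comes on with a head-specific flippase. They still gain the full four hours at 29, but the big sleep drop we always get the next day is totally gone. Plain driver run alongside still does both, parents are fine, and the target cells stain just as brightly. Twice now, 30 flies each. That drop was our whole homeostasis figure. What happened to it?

My best bet is that the drop comes from Gal4-positive neurons outside the head, probably in the ventral nerve cord, which your flippase has now excluded. Many sleep drivers also label cord or peripheral neurons, and parental controls can't reveal their contribution. With the full gain intact and the same result twice, this looks like a real separation of two effects. The drop may therefore be an aftereffect of activating those other cells, rather than compensation for extra sleep.

The next possibility is that the flippase misses a few brain cells that matter, or that the FLP-out gives weaker activation, particularly if it uses a different TrpA1 insertion. Bright staining argues against weak expression only if you stained TrpA1 itself or its tag. Count labelled cells in both genotypes, including those outside your target cluster, and try 31°C with matched controls. If the drop returns, suspect activation strength.

The quickest informative cross is to add tsh-Gal80 to the plain driver and your original UAS-TrpA1, which suppresses most nerve cord expression. Run it alongside the plain driver, with parental controls with and without Gal80, and test directly whether Gal80 changes each phase relative to baseline and controls. If a comparable gain stays and the drop goes, tsh-expressing cells, probably in the cord, are implicated. The decisive experiment is the reciprocal, using the same flippase to switch Gal80 on in the head so only the body expresses TrpA1. A drop without a preceding gain would show that it doesn't need extra sleep. Image brains, cords and legs at identical settings to confirm each pattern, including that tsh-Gal80 spares your target cells.

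Meanwhile, replot your existing data in half-hour bins against each fly's baseline, looking for a brief or delayed drop and for hyperactivity after cooling in the plain driver. Also compare arousal thresholds during heating, because four hours of immobility could be deep sleep in one genotype and shallow rest in the other.

I'd hold off calling that figure homeostasis. If the crosses are ambiguous, use a clean split-Gal4 for your target cells, and test homeostasis directly by measuring rebound after overnight deprivation.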